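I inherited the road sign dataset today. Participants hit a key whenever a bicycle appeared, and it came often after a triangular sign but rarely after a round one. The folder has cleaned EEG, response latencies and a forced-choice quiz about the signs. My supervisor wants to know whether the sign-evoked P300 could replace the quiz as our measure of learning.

I should run a speed-matched comparison and a fast-versus-slow comparison before we drop that quiz. Simply subtracting round from triangular mixes trials where people got ready with trials where they knew the rule but drifted. If the P300 follows readiness, I would be marking inattentive learners as non-learners.

I'll take parieto-occipital amplitude at 300–600 ms for signs preceding detected bicycles. Each round trial gets an unused triangular partner from the same person, the nearest in time among those with similar latency. I'll average triangular minus round at tolerances of 5, 10 and 15 ms. Then I'll divide triangular trials into latency thirds and average fast minus slow amplitude.

If, among people who know the rule, the first effect fades and the second looks like the raw difference, I'm measuring cue use and the quiz stays. Persistence at every tolerance would suggest something beyond speed.

I also need to see who supplies the matches, since people who ignore signs pair most easily. Other groups' findings conflict, so I have to check all this here.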